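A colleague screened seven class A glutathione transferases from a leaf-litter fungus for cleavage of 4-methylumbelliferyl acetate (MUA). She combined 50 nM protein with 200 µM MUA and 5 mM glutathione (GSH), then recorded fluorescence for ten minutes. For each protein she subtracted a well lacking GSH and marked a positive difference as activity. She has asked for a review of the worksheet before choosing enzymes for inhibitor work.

The subtraction needs to change first. Fungal class A enzymes can cleave MUA without GSH, and adding GSH accelerates some while making others undetectable. Her control may therefore contain the activity she needs. GSH also cleaves MUA itself, so a positive difference need not be enzymatic. She should repeat the screen as follows.

1. Set up 200 µL wells with 30 mM Tris-HCl, pH 8.0, 200 µM MUA and 2 µM enzyme. At 50 nM, slow turnover is easily missed.

2. Test every protein with no GSH and with 5 mM GSH, giving each condition an enzyme-free blank.

3. Read once a minute for an hour at 355 nm excitation and 460 nm emission. Without GSH, expect a few to a few tens of micromolar product.

4. Score the conditions independently. An initial slope clearly above its own blank in either one counts as activity.

5. Check a mock purification for host esterase, and verify that product exceeds the enzyme concentration. Where GSH removes the signal, titrate it to separate suppression from masking by a higher blank.

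6. Fit kcat and Km in both conditions over 10–800 µM MUA. GSH can raise both, and the changes can cancel at a single concentration.

7. Test inhibitors without GSH, using up to 500 µM MUA (S) and 10 mM ligand (I). Compare competitive inhibition, v = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Check aromatic ligands for quenching of product standards.

8. If GSH does not compete with MUA, the ester may report on another site. Try displacement of 8-anilino-1-naphthalenesulfonate with 3 µM protein (excitation 385 nm, emission 475 nm), first confirming that GSH displaces the dye. Some isoforms suit neither probe.

She should keep suppressed enzymes, since their MUA site probably overlaps the GSH site and makes a useful binding reporter. Support for this is kinetic and comes from few fungi, so her own titrations matter.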